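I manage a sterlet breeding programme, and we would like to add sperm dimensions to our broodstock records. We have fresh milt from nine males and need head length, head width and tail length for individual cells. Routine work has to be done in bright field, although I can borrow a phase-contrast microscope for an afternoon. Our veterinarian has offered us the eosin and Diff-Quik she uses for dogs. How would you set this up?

I would start with Spermac and verify it on your fish. In the related Russian sturgeon, both stains you were offered swell sperm heads, and fixation does not protect against Diff-Quik. Cutting the exposure leaves tails or outlines too faint. Your records could therefore contain consistently inflated sizes. Spermac shows both parts in that species, at dimensions near those from electron microscopy, but the evidence is narrow and may not carry over to sterlet.

Prepare a few smears with 5 minutes in the kit fixative, followed by 15 minutes of air-drying at 37 °C. Take them through A, B and C, allowing 1 minute per bath and rinsing with tap water each time. Once dry, photograph them at 1000×.

Spend your borrowed afternoon measuring unstained cells from the same milt, with both microscopes calibrated. Stained heads should be no rounder or appreciably wider, and tails should be visible to their tips. If so, process the remainder and record about 30 cells per male, noting that head includes acrosome and tail includes midpiece.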